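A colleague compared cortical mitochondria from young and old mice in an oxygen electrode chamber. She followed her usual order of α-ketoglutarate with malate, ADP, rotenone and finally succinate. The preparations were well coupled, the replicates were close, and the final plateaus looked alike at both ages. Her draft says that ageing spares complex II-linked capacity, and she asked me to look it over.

The claim needs new runs with glutamate present. Her opening substrates still matter after rotenone, probably because α-ketoglutarate pushes aspartate aminotransferase towards oxaloacetate, which inhibits complex II. Glutamate removes oxaloacetate. In brain mitochondria, her mixture can cost two fifths or more of the succinate rate and conceal a modest deficit, even with good coupling and close replicates.

She should begin with 10 mM glutamate and 2 mM malate, without α-ketoglutarate, and add 2 mM ADP and 10 mM pyruvate. About 1.5 µM rotenone and then 10 mM succinate, both checked by titration, give the plateau to compare. A second glutamate protocol, with succinate before rotenone, should confirm it.

The evidence is narrow and the mechanism inferred, so she should run both backgrounds on each preparation and calculate suppression as 1 − (α-ketoglutarate-background rate / glutamate-background rate). No fixed factor can repair her data, because suppression may vary with age.

The ages may still match. For now, she can report only succinate-supported respiration with α-ketoglutarate, malate and rotenone present, noting that inhibition may have masked a difference.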